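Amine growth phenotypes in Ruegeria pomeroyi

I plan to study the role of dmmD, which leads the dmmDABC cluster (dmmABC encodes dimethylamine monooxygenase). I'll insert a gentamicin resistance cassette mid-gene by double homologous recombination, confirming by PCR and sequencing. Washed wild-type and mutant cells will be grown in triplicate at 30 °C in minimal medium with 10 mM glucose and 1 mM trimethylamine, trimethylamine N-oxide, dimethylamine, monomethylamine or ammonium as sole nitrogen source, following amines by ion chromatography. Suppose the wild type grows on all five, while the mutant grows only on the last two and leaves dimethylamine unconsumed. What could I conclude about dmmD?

Your growth pattern would fit the pathway well. Trimethylamine is oxidised to its N-oxide, which is demethylated to dimethylamine and then to monomethylamine. A block at dimethylamine would prevent nitrogen assimilation from the first three, while growth on monomethylamine and ammonium shows that the later steps and general metabolism still work.

The difficulty is deciding which gene caused the block. Because dmmD leads a cluster that is very likely cotranscribed, a resistance cassette inside it can interrupt transcription or translational coupling of dmmABC. Those genes encode the monooxygenase itself, so losing their expression would give exactly this phenotype even if DmmD were dispensable. Expression would have to fall substantially to stop growth, but that is quite plausible with such an insertion. A cassette promoter might drive the downstream genes, depending on orientation and terminators, but you can't assume so. PCR and sequencing confirm the insertion's structure without testing this, and the ion chromatography cannot separate the explanations either.

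There is also a reason to doubt that DmmD is strictly needed. It resembles tetrahydrofolate-binding proteins that handle one-carbon units, so it may capture the formaldehyde released by demethylation, with DmmABC able to turn over without it.

You could conclude that the insertion abolishes dimethylamine use, implicating the cluster and supporting dimethylamine as an intermediate from trimethylamine and its N-oxide. You could not yet conclude that dmmD itself is required. Make an unmarked in-frame deletion that preserves the dmmA ribosome binding site, and check dmmABC expression. Alternatively, complement your mutant with dmmD alone, dmmABC alone and the whole cluster, each under the native promoter, alongside an empty vector. Rescue by dmmD alone would establish its requirement, whereas rescue by dmmABC alone would show that the defect was polar and dmmD is dispensable for growth.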